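A sea urchin embryo given a little Smad6 mRNA expands its ciliary band on one side, reflecting blocked BMP signalling. With slightly more, the band spreads all round, probably because the related Nodal pathway is blocked too. A tool that is selective only within a window exaggerates its target's role outside it.

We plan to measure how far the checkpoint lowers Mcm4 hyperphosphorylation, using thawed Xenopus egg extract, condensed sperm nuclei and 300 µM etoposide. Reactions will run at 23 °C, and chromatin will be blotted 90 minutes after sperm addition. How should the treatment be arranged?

This drug also has a neighbouring process within reach, with nuclear assembly corresponding to Nodal, although its window is one of time. Given with sperm, etoposide can trap topoisomerase II on decondensing chromatin, stunt nuclei and cause checkpoint-independent loss of Cdc7. Losing this normally plentiful kinase probably allows checkpoint-driven dephosphorylation to show, so the checkpoint looks too strong.

Start with sperm alone, confirm that nuclei have formed, and add etoposide at about 30 minutes. Because experience varies between laboratories, compare additions at 0, 15 and 30 minutes, with and without 5 mM caffeine, checking nuclear size, Cdc7 and checkpoint activation. Wherever caffeine restores Mcm4 phosphorylation but leaves Cdc7 low, report two separate effects.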